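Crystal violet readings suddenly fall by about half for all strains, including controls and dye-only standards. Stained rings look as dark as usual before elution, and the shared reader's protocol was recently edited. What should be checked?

Check the measurement wavelength in the edited protocol first. Dye-only standards have fallen too and the rings look normal, so the biofilms are probably fine. Crystal violet peaks near 590 nm, and reading on its shoulder can easily halve every value. Compare the settings with the header of an older export, and restore your original wavelength, usually between 550 and 595 nm. On a filter instrument, confirm that the selected position holds the right filter.

Next, look for a newly added reference wavelength, since subtracting a reading at around 620 nm removes real dye signal. Also check whether pathlength correction was switched off. A well holding 200 microliters has a path of roughly 0.6 cm, so losing the correction to 1 cm would nearly halve the results. Compare raw and processed values, and check the blank assignments while you're there.

The quickest test is to read one plate of standards under both the old and edited settings, or on another reader. If it reads low everywhere, check the volume per well and make fresh standards and eluent, such as 30% acetic acid if that is your usual solvent.

Save your own locked copy of the working protocol. Results affected only by processing can be recalculated from raw absorbances. Those taken at the wrong wavelength can still support comparisons within a plate if the standards are linear, but shouldn't be pooled with earlier readings.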